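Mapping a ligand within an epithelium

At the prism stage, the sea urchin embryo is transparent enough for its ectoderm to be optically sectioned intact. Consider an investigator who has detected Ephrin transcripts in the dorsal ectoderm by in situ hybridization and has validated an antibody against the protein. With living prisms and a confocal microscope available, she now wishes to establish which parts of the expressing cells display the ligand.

Fix the embryos for 20 minutes in formaldehyde made up in PEM, a cytoskeleton-stabilizing buffer. A customary starting mixture is 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8, added in twentyfold excess after removing the seawater. This retains cytonemes, the fine basal projections bearing most Ephrin signal. Methanol and formaldehyde in seawater or ordinary buffer lose them, yet leave persuasive ectodermal staining that falsely restricts the ligand to cell bodies. Support for this choice is qualitative, so verify preservation with phalloidin first.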